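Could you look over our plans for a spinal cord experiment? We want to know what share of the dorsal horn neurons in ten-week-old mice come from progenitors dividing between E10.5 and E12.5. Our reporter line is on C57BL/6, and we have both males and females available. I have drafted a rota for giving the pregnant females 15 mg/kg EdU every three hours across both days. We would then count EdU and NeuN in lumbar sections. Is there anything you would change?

I would change the rota, because it could leave you without any ten-week-old mice. Such frequent dosing closes labeling gaps but risks stillbirth and abandonment of whole litters.

Cross your reporter males to ICR females, provided a mixed background is acceptable, and cover each day in separate dams. Keep your dose. For E10.5–E11.5, give six injections four hours apart and budget for losing around 40% of pups. Do not carry that schedule into E11.5–E12.5, when you should expect it to lose nearly all of them. Give four injections six hours apart there.

Raise a few litters from each window first, since survival on the lighter schedule is not well established. If many pups die, remove injections and lengthen the gaps. Nobody can promise that smaller, equally frequent doses would help, because drug toxicity and handling stress have not been disentangled.

Only then assess coverage. These schedules come from cortical work, so compare your newborn cords with single-injection controls. In adults, divide double-positive cells by all NeuN-positive dorsal horn cells at several levels. Report the windows separately, since inherited label can make them overlap.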